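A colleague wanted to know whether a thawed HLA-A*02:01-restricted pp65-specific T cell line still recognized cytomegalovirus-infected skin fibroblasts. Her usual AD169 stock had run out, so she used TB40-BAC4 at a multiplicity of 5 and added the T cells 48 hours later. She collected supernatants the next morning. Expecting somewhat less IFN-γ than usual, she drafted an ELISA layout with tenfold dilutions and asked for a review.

These supernatants should be run undiluted, with dilutions kept for positive controls. Even healthy T cells may give only background here, so a blank would not show freezing damage.

Her expectation comes from AD169, whose abundant pp65 is probably presented before evasion takes hold. TB40-BAC4 lacks US2, US3 and US6, but with less pp65 available, its US11 appears sufficient to hide this epitope by 48 hours. IFN-γ pretreatment may not help.

To judge the thawed line, she should include uninfected, peptide-loaded and AD169-infected targets from the same fibroblasts, then calculate (infected − uninfected) / (peptide-loaded − uninfected). Peptide and AD169 responses would show that the line works. If the fibroblasts also carry HLA-C*07:02, recognition of the TB40-BAC4 targets by an IE-1 clone restricted by that allotype would point to poor pp65 presentation as the reason for a blank.

The evidence for this loss is narrow, and laboratories disagree. Clinical-like strains can stimulate pp65 responses in other designs, including continuous co-culture with engineered T cells. She should check timing, dose and effectors separately with one stock.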